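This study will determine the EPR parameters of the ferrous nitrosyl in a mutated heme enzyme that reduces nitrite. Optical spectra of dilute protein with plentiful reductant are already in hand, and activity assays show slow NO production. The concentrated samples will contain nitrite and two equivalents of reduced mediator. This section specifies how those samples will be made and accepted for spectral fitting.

Samples will receive excess NO donor after reduction. Otherwise, replacing dissociated NO would exhaust the mediator and forfeit half or more of the signal, whereas free NO favors rebinding. After 30 minutes of anaerobic reduction at pH 7, we will add 30 equivalents of diethylamine NONOate from alkaline stock, cap, and freeze 60 minutes later, because mutants can accumulate nitrosyl slowly. This timing is provisional and will be checked against the optical heme plateau. Acceptance requires roughly one spin per active site against Cu-EDTA, with a line shape resembling that of a donor-free control.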